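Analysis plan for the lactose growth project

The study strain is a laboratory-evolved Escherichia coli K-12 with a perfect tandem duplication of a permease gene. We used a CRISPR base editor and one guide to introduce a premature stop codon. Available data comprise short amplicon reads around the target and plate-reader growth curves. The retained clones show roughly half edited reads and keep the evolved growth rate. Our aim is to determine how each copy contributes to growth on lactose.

Clones will be classified by edited position before growth is analysed. The guide matches both copies, but this does not ensure that both mutants are recovered. A half-edited read pool looks the same even if every clone spares the copy responsible for fast growth.

We will restreak the clones and sequence two longer amplicons covering the target, one anchored outside the duplication and one across its junction. Clones that have lost the duplication will be analysed separately.

Recovery will be counted in about twelve independently edited clones. For a copy with no edits among n clones, we will report 1 − 0.05^(1/n) as the 95% upper limit on its share. Whether this editor shows any skew here is unknown, and the count will check it.

If both classes occur, we will compare their growth directly. Otherwise, the unedited copy will be labelled untested, with no inference of redundancy or lethality. We will then attempt position-specific replacement and compare promoterless, native-promoter and junction-plus-promoter reporters, checking their growth burden. Reporter evidence will count as suggestive until that copy is disrupted.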